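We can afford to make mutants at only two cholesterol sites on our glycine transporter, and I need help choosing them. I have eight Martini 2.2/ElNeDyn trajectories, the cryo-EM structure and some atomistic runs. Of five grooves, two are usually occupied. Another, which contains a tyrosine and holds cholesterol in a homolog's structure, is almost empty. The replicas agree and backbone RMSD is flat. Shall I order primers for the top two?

An elastic network preserves the backbone but does not guarantee that side chains face the right way. Your tyrosine could have turned into the membrane and blocked its groove in all eight runs, while a flip elsewhere could inflate a favorite. Validate the ranking before ordering.

1. Convert the cryo-EM structure to beads. For bulky residues around all five grooves, measure the distance from the side-chain tip to a core backbone bead, and follow it through your trajectories.
2. Treat persistent outward rotation as artificial where experimental and atomistic data consistently point inward. Leave stable or naturally mobile residues alone.
3. Calculate occupancy separately for inward and outward frames. Rerun if an artificial flip changes it, or if inward frames are too rare to judge.
4. Start those reruns inward, with a harmonic restraint at the reference distance throughout equilibration and production. Try k ≈ RT/σ², about 1000 kJ/mol/nm² for an atomistic standard deviation of 0.05 nm at 310 K. Adjust it to match orientation, never occupancy.
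5. Check that orientations recover and distant sites barely change, and report both sets of occupancies.

Then choose your two sites. If the tyrosine groove is intact and still empty, it may really be weak.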